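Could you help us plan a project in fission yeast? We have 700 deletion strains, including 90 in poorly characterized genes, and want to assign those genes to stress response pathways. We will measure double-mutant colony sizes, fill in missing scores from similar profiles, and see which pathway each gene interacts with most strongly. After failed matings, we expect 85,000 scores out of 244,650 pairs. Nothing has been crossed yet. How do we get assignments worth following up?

Your assignments depend first on which pairs you measure, because about 65% will be imputed. With that much missing, I recommend complete profiles for a random panel. Scattered crosses would leave two genes about 700 × 0.35², or roughly 85, partners in common. A panel offers about 130, which probably makes neighbor selection more reliable.

First, test this recommendation, since other groups' experience is mixed. Repeatedly mask a comparable dense map to 35% coverage under each design and compare the predictions.

If it holds, draw 130 genes randomly from all 700 and mate each with every other strain. That uses 130 × 570 + 130 × 129/2 = 82,485 scores. Spend the remainder on random nonpanel pairs, kept out of all similarities, features and fitting.

Next, rank neighbors by Euclidean distance adjusted for overlap. Regress each score on 35 others: five from each gene against its partner's nearest measured neighbors, and 25 between their neighbors.

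Check the correlation on the reserved pairs before assigning pathways. Confirm directly any assignment that rests on imputed positive interactions or involves a gene resembling no panel member.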